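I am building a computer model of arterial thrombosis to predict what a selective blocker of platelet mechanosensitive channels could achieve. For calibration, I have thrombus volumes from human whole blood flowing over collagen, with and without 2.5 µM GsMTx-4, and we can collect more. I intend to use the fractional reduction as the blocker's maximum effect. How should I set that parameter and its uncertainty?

Collect new calibration data first, or your model may promise too much. Your GsMTx-4 dose also lowers P2X1 calcium signals by approximately 40%, and a selective blocker would leave that route to thrombus growth intact. For each donor, measure volumes with vehicle (C), 1 µM NF449 to block P2X1 completely (N), and NF449 plus GsMTx-4 (NG). Fit the parameter to 1 − NG/N with P2X1 switched off in the model, and estimate uncertainty across donors. Report (N − NG)/C alongside it. Predictions with P2X1 restored remain provisional, because the pathways can overlap.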